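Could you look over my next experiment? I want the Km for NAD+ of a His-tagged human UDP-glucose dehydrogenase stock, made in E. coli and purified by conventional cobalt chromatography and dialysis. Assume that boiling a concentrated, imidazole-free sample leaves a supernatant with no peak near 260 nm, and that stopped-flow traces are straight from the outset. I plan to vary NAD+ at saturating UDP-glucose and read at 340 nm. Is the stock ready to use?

Yes, on those readings it is. My usual worry with the human enzyme from E. coli is bound UDP-4-keto-xylose. That inhibitor outlasts conventional purification, causes a lag, and probably accounts for an apparent NAD+ Km that is very roughly ten to twenty times too high. For a fresh preparation, I would by default wash the column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2.

Your description answers that worry, though. Boiling releases bound nucleotide into the supernatant, where it would absorb near 260 nm, and yours has none. Your traces also lack the lag. A borate wash would have nothing to take off this stock.

Here is the plan:

1. Hold the enzyme concentration, pH and temperature constant, with UDP-glucose saturating.
2. Run replicate reactions at NAD+ concentrations well below and well above half-saturation.
3. Take the initial slopes at 340 nm.
4. Fit rate against NAD+, allowing for the mild negative cooperativity that the inhibitor-free enzyme shows.

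Go ahead with the stock you have, without repurifying it.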